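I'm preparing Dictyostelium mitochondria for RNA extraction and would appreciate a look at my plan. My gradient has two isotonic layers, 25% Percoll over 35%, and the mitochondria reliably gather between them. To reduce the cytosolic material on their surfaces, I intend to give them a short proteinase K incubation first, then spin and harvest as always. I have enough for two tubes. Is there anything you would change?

Put a 50% Percoll layer under your gradient, and use one of your two tubes for undigested mitochondria. Although digestion removes little mass, it can make intact mitochondria sink through 35%, probably by freeing them from light membranes of other organelles. Your present tube has no step to catch them. This behavior is known from Acanthamoeba, and Dictyostelium may shift less or not at all.

Pour 2 mL of 50%, 2 mL of 35% and 4 mL of 25%, all isotonic. Digest inhibitor-free mitochondria for 10 minutes at room temperature, with a dose that leaves intermembrane-space proteins protected. Stop on ice with 0.5 mM PMSF and two volumes of cold inhibitor buffer. Pellet (12,000 g, 6 minutes), resuspend gently, and run both tubes in swinging buckets (42,000 g, 60 minutes, 4 °C).

Harvest both interfaces separately, washing each in 12 mL of isotonic buffer (15,000 g, 10 minutes). Choose the fraction for RNA by mitochondrial markers, contaminant markers and protease protection, even if it lies below your familiar band.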